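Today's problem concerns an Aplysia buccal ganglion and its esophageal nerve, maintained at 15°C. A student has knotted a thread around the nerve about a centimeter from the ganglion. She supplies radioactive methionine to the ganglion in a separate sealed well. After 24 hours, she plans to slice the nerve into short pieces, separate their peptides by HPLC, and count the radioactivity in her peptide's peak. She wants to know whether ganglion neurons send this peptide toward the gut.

Notice that she is counting radioactivity, so she sees only peptide made since the experiment began. Her nerve starts with no signal at all.

When would a single day be too short? It would be too short if she were using an antibody to locate the source of axons in a tied nerve. An antibody also sees the peptide already stored along those axons, and a pileup may never stand out. In a living animal at this temperature, you would then wait three days and look for fading on the disconnected side, probably caused by degeneration.

Here, nothing has to fade. Labeled peptide only has to be made, packaged and carried to the knot. Fast transport covers a few centimeters a day in these cool preparations, so 24 hours is reasonable even allowing several hours for synthesis and processing.

She should go ahead as planned and plot counts against distance. Labeled peptide collecting on the ganglion side of the knot, with background counts beyond it, means that ganglion neurons export it along this nerve.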